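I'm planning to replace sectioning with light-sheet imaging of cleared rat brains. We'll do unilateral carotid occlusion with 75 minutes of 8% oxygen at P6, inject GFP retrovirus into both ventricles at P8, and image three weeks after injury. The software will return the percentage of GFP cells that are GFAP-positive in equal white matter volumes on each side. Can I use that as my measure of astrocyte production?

A quick reading would mistake a higher percentage for more astrocytes, when your injured side will contain fewer labeled cells overall. Export the totals too. In a few brains, calculate R, injured over contralateral labeled counts in matched volumes, 48 hours after injection and at the endpoint, checking the baseline with hypoxia-only shams. If endpoint R is low, start by trying about 1/R times the injured volume. Multiply endpoint white matter R by the injured-to-contralateral ratio of astrocyte percentages, and claim extra labeled astrocytes only if the result exceeds 1.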